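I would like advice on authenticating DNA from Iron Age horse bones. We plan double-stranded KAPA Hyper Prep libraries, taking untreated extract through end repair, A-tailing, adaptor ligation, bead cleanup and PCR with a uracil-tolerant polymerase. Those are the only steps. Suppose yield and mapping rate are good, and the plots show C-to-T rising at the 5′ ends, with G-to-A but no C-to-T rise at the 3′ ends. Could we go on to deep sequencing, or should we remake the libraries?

You could go straight on, because that is how ancient damage normally looks in a double-stranded library.

Absent 3′ C-to-T is a real problem in single-stranded ancient libraries made by the topoisomerase-based TACS-TOPO protocol. There, using a uracil adaptor and clearing dimers with uracil-DNA glycosylase and the endonuclease APE 1 removes the 3′ signal while sparing the 5′ one. Your preparation is double-stranded and includes no such digestion.

Your 3′ damage simply appears as a different substitution. Damaged cytosines become uracils, which read as T and are common in single-stranded overhangs. When end repair fills in opposite a 5′ overhang, it places A across from each uracil. Reads from that filled-in strand therefore show A near their 3′ ends where the reference has G. The plots you describe would thus show damage at both ends.

Report 5′ C-to-T and 3′ G-to-A together as your damage evidence, keep the libraries, and send them for deep sequencing.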